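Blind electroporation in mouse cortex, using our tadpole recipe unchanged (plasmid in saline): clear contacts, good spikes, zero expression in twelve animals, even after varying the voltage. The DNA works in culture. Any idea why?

My first suspect is the saline. It works in tadpoles, but in mouse cortex saline or ACSF can give good contacts and no expression, possibly because sodium harms the permeabilised cell, though the reason is uncertain. Switch to filtered internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Test it in two or three mice, expecting only a couple of cells per dozen penetrations. If that fails, move on to the other causes:

- The promoter may be weak. CMV, common in tadpole constructs, can work well in culture yet express poorly in adult mouse cortical neurons. Try endotoxin-free CAG-GFP at 50 to 100 ng/µl.
- The pulses may not be delivering DNA, since good spikes only prove contact. Confirm that the pipette goes negative and that the train actually reaches it, because many recording headstages cannot pass enough voltage. Start near 10 V, with 0.5 ms pulses at 50 Hz for one second.
- The cells may be dying. Tadpole trains and DNA concentrations can be harsh. Use the settings above and check that spiking recovers.
- You may be missing dim cells. Wait five to seven days, keep every section and stain for the reporter.

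To separate these, add fixable red dextran and electroporate several superficial cells with each plasmid at separate sites. Examine one mouse after an hour or two and another at five days. No early fills means failed delivery, fills that blister or vanish suggest damage, and healthy red cells without expression point to the construct or DNA entry. If it remains unclear, do a session under two-photon guidance.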